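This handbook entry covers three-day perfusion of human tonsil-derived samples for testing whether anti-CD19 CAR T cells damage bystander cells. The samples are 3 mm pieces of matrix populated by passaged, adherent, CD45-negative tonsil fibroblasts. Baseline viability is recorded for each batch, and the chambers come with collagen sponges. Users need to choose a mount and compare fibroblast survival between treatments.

1. Check what the sample contains. Intact lymphoid tissue needs 0.5% agarose, which still admits a few CAR T cells, because sponges permit lymphocyte washout and reduce viability. These pieces contain anchored fibroblasts and have no resident lymphocytes to lose.
2. Mount them between collagen sponges as usual, since the reason for embedding is absent.
3. Perfuse matched pieces with labeled CAR or untransduced T cells, so that damage can be attributed to the CAR.
4. Measure fibroblast viability on day three, excluding labeled cells so that T cells do not distort the count.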